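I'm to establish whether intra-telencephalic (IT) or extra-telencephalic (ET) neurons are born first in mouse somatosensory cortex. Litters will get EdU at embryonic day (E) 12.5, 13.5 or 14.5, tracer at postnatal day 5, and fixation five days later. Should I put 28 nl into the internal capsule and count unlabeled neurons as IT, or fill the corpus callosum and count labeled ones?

Transport time is no concern, with five days allowed. But the first option identifies cells by a missing signal, so whatever the label fails to reach joins the wrong group. Soon after a mouse heart attack, a fluorescent reporter misses most activated fibroblasts, probably through lag, and they pass as inactive.

My impostors would be neurons the injection misses. Small capsule injections are known to label mainly E13.5 births and almost none from E12.5. That early cohort isn't callosal either, yet I'd call it IT and could reverse the birth order.

So I'll identify IT neurons positively, before their transient callosal axons are pruned. I'll saturate the tract on day 5 with 0.5% fluorescent cholera toxin B, about 460 nl at each of two sites, and score the opposite hemisphere on day 10. I'll reject brains unless most upper-layer neurons are filled.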